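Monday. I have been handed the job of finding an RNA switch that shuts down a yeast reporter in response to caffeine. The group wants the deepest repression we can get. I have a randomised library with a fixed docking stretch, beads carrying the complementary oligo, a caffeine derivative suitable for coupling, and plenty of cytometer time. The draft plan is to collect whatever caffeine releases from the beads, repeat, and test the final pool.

That Capture-SELEX plan should find switches readily, but what would I lose? Any aptamer that folds the docking stretch into itself washes away, and it could be my best regulator. I'll put half the library through about ten separate rounds on a caffeine column, which needs no docking. I'll screen about 100 clones per pool for normalised expression without caffeine divided by expression with it. Once capture hits repeat, my remaining wells go to late column pools, even if their medians look inactive. A winner there isn't guaranteed, but only testing individual clones will reveal one.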